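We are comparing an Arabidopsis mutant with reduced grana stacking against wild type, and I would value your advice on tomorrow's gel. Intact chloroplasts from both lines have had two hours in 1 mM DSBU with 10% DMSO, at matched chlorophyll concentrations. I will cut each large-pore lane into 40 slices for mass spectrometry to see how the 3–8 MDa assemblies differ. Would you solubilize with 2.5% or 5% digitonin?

Even 5% will leave much of your material behind, because prior cross-linking makes chloroplasts hard to dissolve. Nor will dodecyl maltoside rescue that size range. Use SDS, which the DSBU bridges survive.

Combine each suspension 1:1 with 2% SDS buffer at pH 7.0, wait 20 minutes at room temperature, and centrifuge (20,000 × g, two minutes). Drop Coomassie from the sample and cathode buffers, adding 0.1% SDS to the latter. Experience with this is still narrow, so verify that known subunits cluster in both genotypes before interpreting differences.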